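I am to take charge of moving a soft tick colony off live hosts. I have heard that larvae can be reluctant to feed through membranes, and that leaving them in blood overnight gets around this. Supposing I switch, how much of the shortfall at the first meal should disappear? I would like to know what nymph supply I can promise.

I can't put a number on the improvement. Poor membrane feeding is bench experience, and the contrast with immersion isn't like for like, because duration, temperature and tick stock could also account for it.

What I can say is that immersed larvae engorge and moult, well enough to maintain Ornithodoros tholozani from one source population over generations. Deaths average less than a tenth. That doesn't promise nine nymphs from ten larvae, since survivors may not have fed.

So I need my own yield. I'll run a few tubes of five larvae, aged 14–32 days, in 100 µL of heparinized bovine blood overnight at 35°C. After three phosphate-buffered saline washes and drying, I'll follow them individually, counting engorgement, deaths and moults against the starting number. With a different species, I'd also put batchmates on intact and perforated Parafilm, matching blood, temperature and hours, and take the best nymph yield.

My working plan is immersion for larvae and membranes thereafter, and I'll promise only the supply those first tubes support.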